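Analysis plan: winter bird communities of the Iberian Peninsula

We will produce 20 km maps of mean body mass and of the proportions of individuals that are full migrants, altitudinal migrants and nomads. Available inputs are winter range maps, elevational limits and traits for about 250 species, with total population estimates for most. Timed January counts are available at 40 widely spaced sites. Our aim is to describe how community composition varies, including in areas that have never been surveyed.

The primary analysis will weight all species in a cell equally. After clipping ranges by elevation and overlaying an equal-area grid, we will average log mass across species and divide the number in each movement category by cell richness. Species lacking population estimates will remain included.

We prefer this to weighting by population per unit range area because rangewide densities can badly misidentify the locally dominant birds. Local abundance is often nearly independent of traits, in which case omitting it costs little. We will examine that assumption within count sites, using correlation for mass and analysis of variance for movement category.

Counts will be withheld from map construction. Observed values will be Σnt/Σn, where n is birds per hour and t is log mass or a category indicator. We will regress mapped on observed values and report R² and slope. Population weights will replace the default only for metrics they improve on matched species sets.

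We anticipate gradients roughly half their true steepness or less. Existing support is largely North American, so conclusions will depend on this regional validation.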